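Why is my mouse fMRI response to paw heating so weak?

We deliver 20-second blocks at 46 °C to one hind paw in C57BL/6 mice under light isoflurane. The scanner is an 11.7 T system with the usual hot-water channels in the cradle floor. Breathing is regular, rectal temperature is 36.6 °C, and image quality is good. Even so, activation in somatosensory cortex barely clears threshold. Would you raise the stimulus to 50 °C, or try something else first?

Before raising it, find out whether the belly is already as hot as the paw. When only the floor is heated, it has to make up the animal's entire heat shortfall through a narrow area. Cooler air or poorer contact forces that area hotter. Your 36.6 °C is compatible with a back near 35 °C and skin contact in the mid-40s, past nociceptor threshold. Sustained noxious input can inhibit responses elsewhere on the body.

Use slim fiber-optic thermometers checked against a known temperature inside the magnet. After the mouse equilibrates in scanning position, take separate readings beneath it, above all over the water channels, and also on its back and under the thermode.

If the underside tops about 39 °C, warm the surroundings. Ideally, rest the mouse on a grid in a chamber with independent floor and shell heating and 36 °C air. Aim for core, back and belly within half a degree of target.

Cradle heat is not an established cause of weak BOLD, so repeat your original stimulus afterward to see whether anything changes.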